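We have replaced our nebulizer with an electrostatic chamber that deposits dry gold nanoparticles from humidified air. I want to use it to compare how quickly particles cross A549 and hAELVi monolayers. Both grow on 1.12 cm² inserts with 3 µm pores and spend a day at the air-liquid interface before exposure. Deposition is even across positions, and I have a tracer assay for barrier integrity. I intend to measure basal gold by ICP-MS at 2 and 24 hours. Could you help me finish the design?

Measure the depth of liquid on each cell line before exposure, and collect that liquid as its own sample afterwards. Even dry particles land in fluid that the cells have built up, and after a day its depth can differ severalfold between lines. A deeper layer dilutes the gold and lengthens its journey, which basal samples alone could make look like slow epithelial transport.

1. Grow about ten spare inserts per line, and keep them out of the tracer assay, which wets the surface. Remove apical medium identically from all inserts, note the time, and gently scrape away cells growing underneath.

2. When exposure is due, pipette the surface liquid off the unrinsed spares and measure it. Depth in µm is 10 × volume (µL) / area (cm²). Report the mean and standard deviation. Below about 10 µm, roughly 1 µL on your inserts, give an upper bound or use confocal imaging.

3. Add the depth of any liquid the chamber delivers, which should be negligible for a dry aerosol. Compare starting concentrations in µg/mL, calculated as 10 × dose (ng/cm²) / total depth (µm).

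4. Try several doses, since crowding in a thin film may promote agglomeration. Select one with quantifiable basal gold in the range where the fraction crossing is independent of dose in both lines.

5. Straight after deposition, wash the undersides and move the inserts to fresh plates, because aerosol can bypass the cells.

6. At both times, analyze basal medium, two pooled apical rinses, and cells separately. Check their total against deposition in empty wells.

7. If the wetter line holds gold apically for longer and then catches up, suspect the liquid. Equalize or vary depth, recheck the barrier, and see whether the delay follows.

That last test matters because depth is a plausible but unproven cause, and no validated correction factor exists.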